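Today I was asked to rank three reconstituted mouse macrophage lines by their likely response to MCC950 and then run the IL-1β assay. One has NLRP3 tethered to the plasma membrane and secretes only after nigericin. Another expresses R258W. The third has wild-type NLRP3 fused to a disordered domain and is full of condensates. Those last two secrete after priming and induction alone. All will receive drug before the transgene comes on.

Going by sequence, I would expect both fusions to shut down completely. But I need to ask what activates each protein. The membrane version still waits for a trigger, so it should be inhibited. R258W should respond too, since spontaneous activity alone does not confer resistance. The condensate version is switched on by forced clustering, which probably loosens the closed NACHT state that MCC950 relies on. I will predict that it stays near vehicle levels up to 10 µM. Early dosing does not remove the scaffold, so it does not change my ranking.

A flat line would leave open whether NACHT is involved. I will therefore add series of RRx-001 at 0.1–0.5 µM and CY-09 at 1.5–6 µM, dose 30 minutes before LPS and inducer, and sample around 11 hours later. Each line gets normalized to its own vehicle. Falling curves at doses that spare a trimerized pyrin domain would argue that NACHT is still working.

The structural explanation has not been measured directly and precedents are few, so I will mark the ranking provisional until the ELISA is read.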